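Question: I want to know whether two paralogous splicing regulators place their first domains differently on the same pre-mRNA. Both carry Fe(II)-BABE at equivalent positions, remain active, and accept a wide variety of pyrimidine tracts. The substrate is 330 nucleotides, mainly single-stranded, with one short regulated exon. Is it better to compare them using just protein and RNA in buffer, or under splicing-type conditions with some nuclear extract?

Best answer: You are trying to detect a fine difference between two promiscuous binders on a target that is accessible from end to end. Left alone with such a target, a protein samples many marginal sites, and the informative signal becomes a smaller share of the total. Your paralogues are likely to sample much the same marginal tracts. The resulting common background could persuade you that they dock identically even if they differ beside the exon.

My first choice would be some extract. The chemistry argues against it, since it contains radical scavengers, but at low concentration it can produce a more readable pattern than buffer does. Its many RNA-binding proteins probably claim the marginal tracts. This is a qualitative finding from a single system, so verify it with extract-free lanes.

Use 9% splicing-competent nuclear extract with 1 mM ATP and 20 mM creatine phosphate. Don't substitute reticulocyte lysate, whose catalase destroys the peroxide. Add each paralogue at 0.9 and 1.2 µM to 0.1 µM RNA, and allow 30–45 minutes at 30°C before chilling and cleaving. Express normalized bands relative to mock-conjugated cysteine-free protein in the same mixture, then compare the paralogues under one shared condition that gives high, reproducible ratios.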